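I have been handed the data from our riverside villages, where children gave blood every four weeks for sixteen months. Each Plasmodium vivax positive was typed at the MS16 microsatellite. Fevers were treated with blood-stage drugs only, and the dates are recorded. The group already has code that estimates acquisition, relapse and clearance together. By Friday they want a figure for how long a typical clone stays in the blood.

My instinct is to write "plus or minus", but the likely error runs downward. Relapses can share an MS16 allele, so the code can explain one long infection as several short ones, underestimating both duration and time to relapse. I will simulate our visits with means up to several times the fitted value, refit with the same priors, and see which true values give estimates like ours. Unless long durations are recovered, Friday's figure goes out as a probable lower bound, with a warning that the truth may far exceed the upper credible limit.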